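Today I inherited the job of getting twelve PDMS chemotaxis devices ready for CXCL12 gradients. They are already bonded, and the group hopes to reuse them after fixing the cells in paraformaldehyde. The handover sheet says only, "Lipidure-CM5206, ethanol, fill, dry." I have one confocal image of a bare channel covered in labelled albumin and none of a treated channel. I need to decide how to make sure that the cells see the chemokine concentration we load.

I can't assume that a treated channel is a blocked one. On PDMS, that ethanol recipe may achieve next to nothing. What would hold the polymer there? Probably it must get inside the swollen surface and be trapped during shrinkage, and ethanol swells PDMS too little. I need chloroform.

I'll weigh 36 mg into 0.5 mL absolute ethanol and 4.5 mL chloroform for 0.5 wt%. That means the hood, a glass syringe and PTFE lines. One device will be my spare for finding a short fill that doesn't distort it or break the bond. The migration surface must stay uncoated.

I'll dry the rest until their shape returns and the balance reading settles, then sterilise them and rinse with buffer.

The recipe has little validation, so I'll compare it with the handover version and bare PDMS after three hours of FITC-BSA, subtracting background at unchanged microscope settings. Protection should persist through several fixations, ethanol washes and heat cycles, but I'll reimage after ours. I also need CXCL12 outlet recovery, since it may stick where albumin doesn't.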